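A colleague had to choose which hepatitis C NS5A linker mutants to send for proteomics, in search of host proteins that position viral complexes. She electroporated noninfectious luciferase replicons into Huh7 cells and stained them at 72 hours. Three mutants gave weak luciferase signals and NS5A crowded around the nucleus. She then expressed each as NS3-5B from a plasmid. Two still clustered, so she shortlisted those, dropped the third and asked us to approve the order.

The shortlist is premature. It depends on knowing which mutants cluster for reasons beyond low replication, and the plasmid test cannot settle that alone. Her two positives can cluster without replication, but some NS5A mutants do so from plasmids while looking normal in replicons. Her negative means only that no difference was detectable in that expression system. Even for S225A, which clusters during replication, plasmid reports disagree.

She should return all three to the replicon and compare them with equally impaired, unrelated mutants.

1. Choose preferably two controls from a functionally separate region, such as domain II. Other linker mutants could share the mechanism.
2. Confirm the match at the imaging time. Divide luciferase by its four-hour value, then by the same ratio for wild type. Check by immunoblot that viral protein falls similarly.
3. Image wild type, candidates, controls and a polymerase-dead background sample together at 72 to 96 hours. Include phosphomimetics for phosphorylation sites, and costain NS3 or double-stranded RNA to see whether other components move.
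4. In randomly chosen positive cells, measure each punctum's shortest distance to the nuclear outline, and count puncta separately. Summarize per cell and compare across independent experiments.
5. Check confluence, since cells with impaired replicons can grow faster. Electroporate SNAP-tagged wild type and CLIP-tagged mutant separately and seed them on one coverslip, having confirmed that the domain III tags leave replication unchanged.

A candidate earns its place if it clusters while its matched controls resemble wild type. If the controls cluster too, specificity is unproven, and proteomics might simply catalogue the consequences of weak replication. Fewer puncta alone would be a poor reason to proceed, and even specific clustering does not prove that mislocalization causes the replication defect.

Results are mixed between laboratories, so this may not hold everywhere. She should see how the controls behave in her own cells before ordering.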